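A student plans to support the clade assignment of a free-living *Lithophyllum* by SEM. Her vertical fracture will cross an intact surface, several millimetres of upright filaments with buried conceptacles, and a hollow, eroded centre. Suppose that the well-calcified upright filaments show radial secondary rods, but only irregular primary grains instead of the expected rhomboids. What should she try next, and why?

Model answer: All her evidence would come from one kind of tissue. A feature can be distinct in one part of an organism and obscure in another, so further images of the same part cannot establish its absence.

The upright filaments are perithallus, whose primary crystallites often look granular, perhaps because they dissolve and recrystallize. Stopping there could wrongly count against placement in the Lithophylloideae.

She should move to hypothallus, where plates tend to be regular. With the original base eroded, she needs a secondary hypothallus: prostrate cells crossing a buried conceptacle's roof near the pore canal. Between these filaments, she should inspect the outermost wall layer for face-on rhomboids about 0.3–0.4 µm wide. Experience elsewhere is mixed, so she must verify them in several cells. If they are present, she should score the specimen as rhomboidal and name the tissue, since the perithallial grains would not contradict it.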